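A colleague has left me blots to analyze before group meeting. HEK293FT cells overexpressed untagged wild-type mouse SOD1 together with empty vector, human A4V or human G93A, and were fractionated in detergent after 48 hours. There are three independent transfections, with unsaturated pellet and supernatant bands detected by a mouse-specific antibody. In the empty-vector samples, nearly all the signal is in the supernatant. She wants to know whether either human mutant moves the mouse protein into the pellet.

Would this partner pellet anyway? I would expect so if it carried F50E/G51E, since that engineered monomer becomes about as insoluble as A4V on its own in this system. But she used untagged wild-type protein, and it stays in the supernatant with empty vector. The baseline is low, so the ordinary comparison will answer her question.

I will measure the mouse band in both fractions, remove local blot background and correct for the proportion of each fraction loaded. Dividing pellet by supernatant gives an aggregation index for every sample. After checking that total mouse SOD1 is comparable across conditions, I will plot each mutant's values beside the empty-vector value from the same transfection.

If the index rises consistently, I will tell her that the mutant shifts mouse SOD1 into the insoluble fraction. If it stays level, I will report no detectable shift at 48 hours. Either statement applies to these overexpressing cells, and I can finish the analysis with the blots already in hand.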